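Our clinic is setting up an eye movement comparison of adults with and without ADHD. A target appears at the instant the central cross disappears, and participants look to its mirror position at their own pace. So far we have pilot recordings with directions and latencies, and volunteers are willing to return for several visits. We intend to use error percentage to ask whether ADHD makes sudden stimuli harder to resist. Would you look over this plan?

An error percentage cannot separate stimulus capture from forgetting the rule or responding sooner. In unhurried tasks like yours, reflex-like errors often arrive at 160–250 ms, so latency alone cannot label them as lapses.

1. Make cross offset the go signal, with a 450 ms deadline. Flash the target for 100 ms after a random 0–350 ms gap. Permit early guesses and retain them.
2. Subtract target onset from saccade onset. Cover 0–300 ms, especially 70–170 ms, with several thousand trials per person.
3. Plot each person's accuracy against this interval in sliding 30 ms bins, and fit a curve that can dip below chance.
4. Compare the time of recovery to 75% correct, with bootstrap intervals. Measure capture by averaging max(0, 0.5 − accuracy) over a fixed early window.
5. Count lapses only on each group's own plateau. Lengthen the deadline and sampling if either group is still improving at 300 ms.

Urgency should put the dip near 100 ms, but published findings are mixed. Pilot both groups to see whether it does.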